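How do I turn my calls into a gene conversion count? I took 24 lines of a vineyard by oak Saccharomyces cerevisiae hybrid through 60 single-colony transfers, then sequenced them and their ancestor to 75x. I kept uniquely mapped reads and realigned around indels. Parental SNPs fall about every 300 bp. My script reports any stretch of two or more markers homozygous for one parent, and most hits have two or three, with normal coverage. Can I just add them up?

That sum could be inflated by genotyping errors. Nearby SNPs sit on the same reads, so one alignment problem can make several look homozygous despite your precautions. Normal coverage argues against deletion but cannot prove homozygosity.

Count only tracts with at least ten SNPs, applying that rule before merging neighbors. Use markers heterozygous in the ancestor and callable in all 24 lines. List smaller hits as candidates, and don't call them conversions unless spores or Sanger sequencing confirm them.

Ten comes from narrow evidence with an older caller, so test it:

1. Sporulate several of your lines and sequence a complete tetrad from each.
2. Score a tract as confirmed if it segregates 4:0, and contradicted if it segregates 2:2 or 3:1.
3. Calculate the contradicted fraction at each SNP count.
4. Take the smallest cutoff from which contradictions stay at zero, and use it for every line.

With no failures among n independent tracts, the 95% upper error bound is about 3/n. Ten of your markers span roughly 2.7 kb, so describe the count as conservative and show how it moves with the cutoff.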